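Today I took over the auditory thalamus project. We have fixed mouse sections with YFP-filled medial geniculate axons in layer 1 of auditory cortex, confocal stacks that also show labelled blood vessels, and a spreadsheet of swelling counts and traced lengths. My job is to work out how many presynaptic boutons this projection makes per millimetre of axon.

The spreadsheet gives me count over length, N / L, but YFP only reveals where the axon is thick. I could be including swellings with no synapse, whatever their size, and omitting synapses on thin stretches.

It is tempting to assume that thalamic swellings are nearly all synaptic. Yet calibrations vary from lab to lab, and a high value might owe as much to defining swellings by electron microscopy (EM) as to the pathway. Missed sites might also range from very few to about a quarter, on thin evidence. I need to test our axons.

The vessels will let me register volume EM to our stacks. After matching axons by trajectory and confirming with swelling positions, I will score swellings and shafts. That yields p, the share of swellings with synapses, and s, the share of presynaptic sites we saw optically. My estimate will be p × N / (s × L), with both uncertainties propagated and axons resampled.

If we get no EM time, I will present raw varicosity density plus a sensitivity range, listing my assumptions about p and s.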